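The Ai65F mouse is meant to map gene expression, glowing only where an enzyme called Flp removes a genetic stop signal. Yet vessels in its gut and bladder glow without Flp, for unknown reasons. A component built to be silent can supply enough signal to mislead.

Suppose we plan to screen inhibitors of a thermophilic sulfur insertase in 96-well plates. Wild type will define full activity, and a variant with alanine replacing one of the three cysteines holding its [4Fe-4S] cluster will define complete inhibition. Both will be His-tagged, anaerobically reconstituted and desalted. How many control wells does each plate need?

The count depends on the gap between controls, and the lower one, like the mouse, is off only by design. Partial disabling can leave considerable function. Here reconstitution, which supplies excess iron and sulfur, probably refills the weakened site. That would narrow the gap and exaggerate every inhibitor's effect, however many wells we used.

A reconstituted single variant can show nearly normal absorbance and about two-thirds of normal activity, so it cannot define zero. Make the double and triple substitutions, and compare spectra before reconstitution, when a single variant's defect is clearest, and afterwards. Adopt the triple as the baseline if it stays folded and assays near a no-enzyme blank. Then choose the well count from the scatter of that control and wild type.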